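An effect of the label can pass for a discovery about the cell. Load mouse dentate neurons heavily with a sensitive calcium indicator, and they grow more excitable over weeks. Someone training those mice could take the rising activity for learning, when the indicator had produced it.

Likewise, a genetic line that marks fly neurons can apparently stunt their branches, possibly through toxicity. An anatomist could name a new, short cell type on that evidence. Neither observer has seen the system without that particular label.

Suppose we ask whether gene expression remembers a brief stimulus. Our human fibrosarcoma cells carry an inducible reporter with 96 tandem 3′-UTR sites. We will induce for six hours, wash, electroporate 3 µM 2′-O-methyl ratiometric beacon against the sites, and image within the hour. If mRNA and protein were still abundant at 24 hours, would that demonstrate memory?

It would not, because our label also stays with its living target throughout. These beacons can raise expression, probably by stabilising transcripts, although slower decay hasn't been shown directly. Some of the apparent memory could be their doing.

In this line, expect extra mRNA and protein from 1.6 µM upward, with no gain in detection over 0.4–0.8 µM. Take the lowest dose at which agreement with single-molecule FISH plateaus. Then, as an independent test, follow mRNA and protein through 24 hours beside cells electroporated without beacon. Real persistence should appear in those cells too.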